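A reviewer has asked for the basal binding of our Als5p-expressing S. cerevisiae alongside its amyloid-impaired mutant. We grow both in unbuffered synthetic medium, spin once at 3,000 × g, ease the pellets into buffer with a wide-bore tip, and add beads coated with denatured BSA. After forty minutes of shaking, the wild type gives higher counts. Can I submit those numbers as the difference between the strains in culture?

Please repeat the measurement without the centrifuge. Despite your careful pipetting, making and dispersing a pellet can lift Als5p binding by something like two-thirds. The mutant should not activate, so your preparation may widen the very gap you are reporting.

Regrow both strains in medium buffered at pH 5.5 with 50 mM MES. Read density on a spare sample, swirl the flasks lightly, and transfer 1 mL directly into each tube with a tenth as many beads as cells. Cut the shaking to ten minutes at 170 rpm, as the assay itself activates cells in about a quarter of an hour. Rinse the captured beads once, release the cells with 1 M NaOH for twenty minutes, and convert the bead-free OD600 to cell number.

Give the reviewer these values, using triplicates from two or more cultures. The pelleting estimate rests on narrow evidence, so also spin some of each culture and return it to its own medium. Only a transfer that leaves binding indistinguishable from the direct samples, at the precision you need, belongs in your protocol.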